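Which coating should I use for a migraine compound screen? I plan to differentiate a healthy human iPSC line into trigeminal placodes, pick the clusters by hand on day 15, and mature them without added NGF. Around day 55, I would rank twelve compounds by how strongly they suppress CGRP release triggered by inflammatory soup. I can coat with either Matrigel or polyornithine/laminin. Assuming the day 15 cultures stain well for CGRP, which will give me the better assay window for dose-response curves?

Use Matrigel, but drop the picking, which matters far more than the coating. These cultures largely lose CGRP soon after the placodes are taken away from the surrounding flat cells, even if they stained well on day 15. Your compounds would have little release to suppress. Matrigel plus forskolin reduces apoptosis in picked placodes compared with polyornithine/laminin, but the survivors still lose CGRP.

Whether the flat cells instruct the neurons or simply support them is unresolved. Keeping them works either way, and passaging alone does no harm to CGRP expression.

1. On day 15, lift the entire culture with Accutase, including the flat cells.
2. Replate on Matrigel at 200,000 cells/cm². The day, enzyme and density are workable choices that have not been shown to be optimal.
3. Mature to at least day 55 in medium containing N2, B27 without vitamin A, 20 ng/mL BDNF, 0.2 mM ascorbic acid and 2 µM forskolin. Leave out sorting and antimitotics.
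4. Measure CGRP by ELISA after 24 hours of soup or vehicle, with four hours of 80 mM KCl as a positive control. Match forskolin in every well, because it stimulates release itself.
5. Once you have confirmed a soup response, add the compound dilutions and calculate percent inhibition as 100 × (soup − soup with compound) / (soup − vehicle).

With this approach, most neurons keep CGRP and soup raises release about threefold. It works across several healthy lines, but is established for only one induction protocol and this medium, so confirm the window in your own cultures. The price is that the wells stay mixed.

If you later want purer wells, split one differentiation into whole and purified arms with matched dissociation, density, matrix and medium. Stain for CGRP and TUJ1 after one to two weeks, and compare evoked release per neuron at day 55. Unless the purified arm keeps both expression and release, run the screen on whole cultures.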